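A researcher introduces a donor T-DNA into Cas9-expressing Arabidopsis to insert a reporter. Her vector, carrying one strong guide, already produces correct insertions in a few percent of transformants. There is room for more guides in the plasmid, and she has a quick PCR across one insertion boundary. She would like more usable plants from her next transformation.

Question 1. Should she fill the spare room with guides?

No. With targeting already efficient, additional cassettes, whether repeated or different, may cut no better and can lower precise yield severalfold. They are mainly worth trying where targeting is poor.

Question 2. Would her quick PCR reveal a loss?

Probably not, because junction positives can stay common. She must amplify the correct full-length allele using primers outside both arms.

Question 3. Is the loss certain?

No. Evidence is thin and laboratories differ. She can check by transforming both designs together and comparing precise rates.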